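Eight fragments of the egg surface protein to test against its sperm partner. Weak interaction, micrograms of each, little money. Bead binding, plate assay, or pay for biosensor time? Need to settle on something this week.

I'd use the plate assay, with the sperm partner clustered so that avidity holds it through the washes. It's cheap, uses little protein and compares all eight fragments at once. Bead pulldowns generally consume more and lose weak binders during washing.

Coat each fragment overnight at 4 degrees, using 50 µl at 2 µg/ml in triplicate, which costs just 300 ng. If they're biotinylated, capture them on streptavidin instead, which is kinder to small domains, and quench spare sites with biotin. Block with 2% BSA for an hour.

Biotinylate the partner lightly, aiming for about one biotin per molecule, and remove the free biotin. Premix it with streptavidin-HRP at roughly four to one for 30 minutes. If it has an Fc tag, cluster it with anti-Fc HRP instead. Try 3, 10 and 30 nM partner on the intact egg ectodomain first, then use whichever gives the best signal over background. Incubate for one to two hours, wash three times quickly and add TMB immediately, since weak complexes fall apart while sitting in buffer.

Include the intact protein, an unrelated protein with the same tag, and conjugate without partner. Check coating with an antibody to the tag in spare wells, so you can tell a negative from an empty well. I'd believe a signal several times background that repeats on another day, especially if overlapping fragments agree.

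If the intact protein binds but no fragment does, suspect misfolding or a site spanning a boundary, and try longer pieces. If your egg protein is a homodimer, consider a surface plasmon resonance run on the blank fragments before recloning, since a domain cut from a dimer can sometimes fail on plates yet bind on a chip. If even the intact protein is blank, swap the orientation, then try the partner on fluorescent beads, which give much higher valency.

Otherwise, pay for biosensor time once you have one or two winners and need an affinity. A weak interaction needs micromolar analyte, and just 100 µl of a 50 kDa protein at 10 µM is 50 µg, so plan a bigger prep for that.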